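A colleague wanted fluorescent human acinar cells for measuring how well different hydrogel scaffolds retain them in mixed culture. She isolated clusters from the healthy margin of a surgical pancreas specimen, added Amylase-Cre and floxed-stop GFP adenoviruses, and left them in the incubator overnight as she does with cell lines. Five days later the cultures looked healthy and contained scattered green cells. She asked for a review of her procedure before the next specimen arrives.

The step to change is the warm incubation. Acinar cells at 37°C start silencing amylase while the vectors are being delivered, so many never make enough Cre. Next time, she should keep fresh clusters with both viruses at 4°C for the entire night, which preserves their identity yet permits transduction. She should then wash them, culture at 37°C and read GFP about five days later. Labelling may approach 30%, although evidence is sparse and may not carry over to scaffolds. Splitting one specimen between the two temperatures will check the benefit.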